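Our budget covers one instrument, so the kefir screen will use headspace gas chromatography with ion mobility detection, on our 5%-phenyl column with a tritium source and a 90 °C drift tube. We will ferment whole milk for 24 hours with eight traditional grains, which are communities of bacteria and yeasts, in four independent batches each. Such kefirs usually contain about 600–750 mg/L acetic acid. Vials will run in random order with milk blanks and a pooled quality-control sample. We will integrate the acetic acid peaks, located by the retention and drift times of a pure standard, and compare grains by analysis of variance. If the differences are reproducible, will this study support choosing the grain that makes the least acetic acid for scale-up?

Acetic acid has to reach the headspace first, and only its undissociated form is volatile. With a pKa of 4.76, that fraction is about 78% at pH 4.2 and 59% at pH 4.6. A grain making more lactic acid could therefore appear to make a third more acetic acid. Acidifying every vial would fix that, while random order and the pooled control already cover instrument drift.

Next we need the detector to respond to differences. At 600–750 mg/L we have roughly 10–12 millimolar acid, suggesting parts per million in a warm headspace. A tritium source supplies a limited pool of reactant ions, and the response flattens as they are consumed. But we have not established that the acid is what would consume them. Mixed cultures of yeasts and bacteria also make ethanol, ethyl acetate and diacetyl, which escape from water much more readily and should also leave our column early. Could one of them sit where we expect the acid?

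No calculation from our design settles that. Experimental measurements indicate that the acid sometimes gives no visible signal in kefir, even near 700 mg/L, and that ethyl acetate and diacetyl can pass for it on both time axes. Support for this is limited, and laboratories differ, with some separating the compounds cleanly. If it happens here, a grain's characteristic aroma would repeat across batches and pass our analysis of variance as an acid difference.

Reproducibility alone therefore would not support the choice. We should send aliquots of all 32 fermentations for enzymatic acetate measurement, which we can trust regardless of kefir pH, and select on that. Our headspace labels should stay provisional until we have compared standards of all three compounds.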